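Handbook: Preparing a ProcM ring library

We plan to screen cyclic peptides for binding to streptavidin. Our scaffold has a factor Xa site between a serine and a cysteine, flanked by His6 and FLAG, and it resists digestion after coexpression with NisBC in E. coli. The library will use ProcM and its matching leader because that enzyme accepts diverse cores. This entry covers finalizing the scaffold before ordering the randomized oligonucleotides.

1. Build a version with HA replacing FLAG. Tags are part of the substrate, and highly charged FLAG can prevent cyclization by ProcM despite working with NisBC. HA is more neutral.
2. Express both versions with and without ProcM. Evidence for this swap is limited, so check your own scaffold.
3. Capture by one tag, detect the other, and calculate 100 × digested signal / mock-digested signal. Rings keep the tags linked.
4. Order the library only on a scaffold clearly exceeding its enzyme-free background, because every member inherits those tags.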